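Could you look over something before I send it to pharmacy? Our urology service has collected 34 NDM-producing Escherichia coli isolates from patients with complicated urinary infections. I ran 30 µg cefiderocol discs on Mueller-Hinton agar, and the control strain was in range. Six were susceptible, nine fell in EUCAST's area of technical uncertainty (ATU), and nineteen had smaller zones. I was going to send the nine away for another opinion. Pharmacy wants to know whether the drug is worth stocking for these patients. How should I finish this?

Zones like yours can arise from true resistance or from the test itself. Cefiderocol enters bacteria through iron transporters, so agar composition can affect the zone. Disc brand probably matters too, as does the tendency of NDM producers to have minimum inhibitory concentrations (MICs) near the breakpoint. Many of your nineteen, perhaps most, could be susceptible.

Send all 28 unresolved isolates for microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth, and mark them as pending. The inoculum should be 5 × 10⁵ CFU/mL, with incubation in air at 35 ± 1°C for 18 ± 2 hours. Count MICs of ≤2 mg/L as susceptible, after checking your current breakpoint table.

Then give pharmacy (6 + the number susceptible by MIC) ÷ 34, stating how you tested. Until then, 6 out of 34 is only a provisional lower estimate and no reason to drop the drug.

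The evidence is narrow and mostly concerns Klebsiella, so include your six susceptible isolates if you can, and compare the methods in each zone band. Ask a reference laboratory to check a few disagreements, since commercial MIC kits also make errors.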